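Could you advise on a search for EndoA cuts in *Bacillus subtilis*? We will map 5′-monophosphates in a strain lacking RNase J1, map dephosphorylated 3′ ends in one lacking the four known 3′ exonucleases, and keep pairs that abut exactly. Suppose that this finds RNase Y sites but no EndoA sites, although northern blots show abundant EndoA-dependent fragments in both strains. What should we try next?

Most people would suspect that EndoA was inactive, but your blots would exclude that.

Your search recognises cleavage in only one guise, and a test like that reports other guises as absent. Plankton counters looking for the orange glow of the symbiont Richelia miss it in diatoms where it fluoresces red, although they still see it in neighbouring species.

Likewise, finding RNase Y's monophosphates says nothing about your ability to find EndoA's hydroxyls. Those cannot be ligated, so real cuts lose their 5′ partner and get discarded.

Fortunately, in J1-deficient cells an unidentified activity trims two nucleotides from these ends, leaving a monophosphate. The first position after the cut stays nearly blank, and the third carries a peak. Rerun your pairing with a two-nucleotide gap, then allow gaps of four, five or more for repeated trimming. Look for EndoA's motif at each candidate, and confirm by end-enriched sequencing with cDNA circularization, which should show a 5′ end directly abutting your 3′ end.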